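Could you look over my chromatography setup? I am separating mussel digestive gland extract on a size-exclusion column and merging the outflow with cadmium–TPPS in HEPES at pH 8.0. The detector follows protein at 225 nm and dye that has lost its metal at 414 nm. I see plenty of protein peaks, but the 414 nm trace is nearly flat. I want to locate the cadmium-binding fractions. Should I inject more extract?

Put 0.1% SDS in the post-column reagent, and keep the separation itself detergent-free. Eluting proteins can grab newly released TPPS and red-shift it toward the cadmium complex's 432 nm band, so your flat trace may be hiding real binders. SDS suppresses this, whereas a larger injection will probably make it worse.

Merging the streams dilutes the detergent, so treat 0.1% as a starting value. At your flow ratio, check that cadmium-free dye keeps its 414 nm signal as proteins elute and that the cadmium complex is stable without sample. Then rerun the extract.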